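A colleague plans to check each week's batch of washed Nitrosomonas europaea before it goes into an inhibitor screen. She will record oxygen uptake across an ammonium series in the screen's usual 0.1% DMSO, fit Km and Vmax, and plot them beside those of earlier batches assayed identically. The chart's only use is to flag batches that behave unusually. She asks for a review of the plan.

The plan is sound. Trouble arises when solvent controls are quoted as the cells' own kinetics, because 0.1% DMSO lowers apparent Km and Vmax in this species by about a third. Labs differ on that effect, so such a use would call for her own full curves with and without solvent. Her chart, however, compares batches at one fixed dose, under the conditions in which they will be screened. Like is compared with like. She should note the DMSO concentration on the chart and go ahead as planned.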